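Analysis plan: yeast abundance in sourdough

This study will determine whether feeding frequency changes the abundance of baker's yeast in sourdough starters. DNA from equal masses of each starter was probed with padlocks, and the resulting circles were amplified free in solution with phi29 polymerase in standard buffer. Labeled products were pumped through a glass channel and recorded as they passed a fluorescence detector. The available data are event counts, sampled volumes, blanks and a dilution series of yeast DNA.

**Counting assumption.** Each fluorescent event above threshold will be treated as one amplification product. We considered the failure that affects circles amplified on streptavidin-coated slides, where DNA spreads into dim, lobed objects and 15% PEG 4000 is needed during synthesis to obtain about one spot apiece. Our products were never tethered to a surface while growing. The existing measurements will therefore be used without reamplification or any correction for shape. Indications that PEG brings no improvement in solution remain preliminary, and a split standard amplified both ways could confirm this during later assay work.

**Quantification.** We will fix the threshold from the blanks before examining the samples. Counts will be divided by sampled volume, and the mean blank value will be subtracted. The dilution series will define the working range, within which the log-log slope should be close to one. Samples above that range will be diluted and reread.

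**Comparison.** Values will be converted to yeast DNA per gram using the standards. Feeding schedules will be compared on a logarithmic scale, with each starter as one replicate.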